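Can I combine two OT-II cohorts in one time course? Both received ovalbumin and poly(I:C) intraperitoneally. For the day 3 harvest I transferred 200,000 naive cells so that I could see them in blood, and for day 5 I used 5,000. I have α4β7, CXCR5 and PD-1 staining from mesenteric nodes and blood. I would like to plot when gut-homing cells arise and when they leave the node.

Data like yours arise because early donor cells are scarce, so people transfer more to see them. That also changes their phenotype. With this immunization, 50,000–200,000 cells yield a larger α4β7+ fraction in day 3 mesenteric nodes than 5,000 do. You might expect competition to mean fewer divisions and less α4β7, but the error goes upward, and it fades by day 5. Your curve would mix time with dose, and its slope cannot separate them.

1. Set up 5,000, 50,000 and 200,000 cells side by side, immunize identically, and collect every dose on both days. Day 3 matters most, since day 5 conceals the problem.

2. Base the early comparison on nodes. At 5,000 cells, expect only around a hundred donor cells per gram of blood, too few to phenotype.

3. For each marker and day, take the percentage at high dose minus the percentage at low dose. Use confidence intervals to judge whether the α4β7 difference approaches zero. Expect no detectable dose effect on CXCR5+ or CXCR5+α4β7+ frequencies.

4. Before blaming retention in the node, weigh the terminal blood. Where counts permit, compute each subset's relative egress = donor cells per gram of blood / donor cells in the nodes. Expect comparable ratios across doses. That argues against changed exit, although the ratio also reflects survival and entry into tissues.

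5. Settle on the lowest input that supplies enough events. Going from 50,000 to 200,000 buys little recovery on day 5. If early blood requires a big transfer, run low-dose nodes alongside and describe the early phenotype as dose-dependent.

Also, CXCR5+PD-1+ cells can travel in lymph while being undetectable in blood, so blood will not reveal everything that leaves.

This guidance rests on one receptor and regimen, with no established mechanism, and stable CXCR5 does not guarantee unchanged germinal centers. Titrate again if you switch receptor, antigen dose, adjuvant or route.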